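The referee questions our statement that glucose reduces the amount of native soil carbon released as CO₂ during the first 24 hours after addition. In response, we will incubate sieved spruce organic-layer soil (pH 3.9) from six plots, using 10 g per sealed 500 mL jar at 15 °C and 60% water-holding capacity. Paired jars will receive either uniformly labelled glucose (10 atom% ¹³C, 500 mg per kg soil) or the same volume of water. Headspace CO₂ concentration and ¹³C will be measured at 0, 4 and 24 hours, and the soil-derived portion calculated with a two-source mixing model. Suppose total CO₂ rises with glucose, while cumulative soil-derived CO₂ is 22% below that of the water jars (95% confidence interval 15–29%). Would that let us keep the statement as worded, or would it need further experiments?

The soil-derived figure is total CO₂ multiplied by the fraction that the isotope ratio assigns to soil, so I need to know whether anything could lower it without less native carbon being released.

I first consider CO₂ staying in solution or coming from minerals. At pH 3.9 there should be no carbonate and negligible bicarbonate, and both jars receive the same water. Could the glucose jars run short of oxygen? Each receives 5 mg of glucose, whose complete oxidation needs about 0.17 mmol of O₂, against roughly 4 mmol in the jar. That seems very unlikely to restrict respiration.

Next I consider the label. At 10 atom%, against about 1.1% in soil, natural variation and fractionation are tiny relative to the separation between sources. Uniform labelling means that preferential release of particular glucose carbons cannot masquerade as a change in soil carbon, and the time-zero sample accounts for the starting air. An infrared analyser can under-read ¹³CO₂, which would bias the result in the claimed direction. But even if it missed all of it and the headspace approached 10 atom%, the shortfall relative to the water jars would be only about 9%, below the 15% lower confidence limit.

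That leaves the biology. Microbes might respire glucose in place of their own reserves or native dissolved substrates, with no slowing of organic matter breakdown. This would matter if the statement claimed that glucose inhibits decomposition or increases long-term storage. But those reserves and substrates are native soil carbon too, so substitution would be one explanation for the reduced release and would not contradict it. A later rebound would likewise fall outside the stated 24 hours. The rise in total CO₂ is no conflict, since glucose respiration can more than cover the decrease, and six paired plots give an interval well clear of zero.

I'm confident that this result would support the statement as worded for this soil under these conditions. I would keep it, give the referee the 22% reduction with its 15–29% interval, and run no further experiments.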